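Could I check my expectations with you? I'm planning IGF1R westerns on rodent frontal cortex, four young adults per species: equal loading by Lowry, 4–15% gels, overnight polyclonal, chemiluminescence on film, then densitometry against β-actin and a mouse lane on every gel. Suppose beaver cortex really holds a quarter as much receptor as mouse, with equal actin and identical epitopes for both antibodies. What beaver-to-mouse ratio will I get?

With identical epitopes and equal actin, I start from a true ratio of 0.25 and ask what could distort it. Both antibodies should bind the two species equally, and the same receptor subunit should transfer similarly from neighbouring lanes. The mouse lane on each gel then takes care of most differences between blots.

My main concern is film, which under-records faint bands and flattens strong ones. If I exposed long enough to blacken the mouse band, I could compress the ratio towards 0.5 or higher, whereas a barely visible beaver band could read nearer 0.1. Those are rough illustrations of poor exposures, though. Film's useful range is roughly four- to tenfold, so a fourfold difference can fit, with little room to spare. I would expect a well-chosen exposure to introduce a modest error while preserving a large difference.

I also wonder about actin, which is abundant enough to saturate easily. That would hide loading errors, but here actin is equal and the lanes are already matched by Lowry, so I would be dividing by about one either way. Lowry itself is unlikely to respond very differently to two cortex lysates in the same buffer. It would need a species bias approaching twofold to alter the picture, and I see no reason for that.

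I therefore expect a beaver-to-mouse ratio of about 0.25, with roughly 0.15 to 0.4 being unsurprising on film. I would take several exposures and include mouse lysate at full, half, quarter and eighth loads, with a separate short exposure for actin. The beaver receptor band should match the quarter-load mouse band, a comparison that holds even if the film's response is somewhat curved.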